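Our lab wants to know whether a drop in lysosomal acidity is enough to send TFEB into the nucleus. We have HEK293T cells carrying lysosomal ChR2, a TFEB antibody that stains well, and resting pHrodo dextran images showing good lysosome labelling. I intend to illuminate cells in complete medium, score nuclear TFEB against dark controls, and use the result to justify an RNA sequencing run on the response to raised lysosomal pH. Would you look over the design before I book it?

Build the raised-pH condition around lysosomal NpHR3.0 and 594 nm light, and verify the pH change before scoring TFEB. This chloride pump alkalinises lysosomes without drugs. ChR2, despite passing protons, initially acidifies them when V-ATPase is active and alkalinises them only under pump blockade. It also inhibits mTOR and sends TFEB into the nucleus, so your design could yield a convincing positive without any demonstrated loss of acidity.

First, coexpress NpHR3.0-mCherry with lysosomal pHluorin. Image at low 488 nm intensity during yellow stimulation, subtract background and normalise to baseline. You want a progressive increase within three minutes or so, absent from identically lit cells expressing just the tag and reporter.

Next, stain for TFEB. For longer exposures, use 80 ms yellow pulses at 5 Hz and about 2 mW/cm², which these cells tolerate for six hours. Measure pH again at the endpoint, since neither the duration of the shift nor NpHR3.0's effect on TFEB is established.

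Include plasma-membrane and nonconducting opsin controls before sequencing. They test location and ion flow, but cannot separate pH from voltage or other ions.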